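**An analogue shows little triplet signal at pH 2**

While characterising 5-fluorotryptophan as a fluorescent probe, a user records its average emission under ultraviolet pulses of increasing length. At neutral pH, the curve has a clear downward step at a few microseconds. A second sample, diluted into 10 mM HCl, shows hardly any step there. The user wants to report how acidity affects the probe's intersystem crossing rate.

**Possible cause.** The triplet may be hidden. Ordinary tryptophan in unbuffered acid becomes more fluorescent about 0.5–10 µs into a pulse, enough to obscure or reverse the triplet step. The likely explanation is that excitation lowers its carboxyl pKa, producing bright zwitterions that are slow to regain a proton. A model containing only dark states interprets this as fewer triplets. An analogue may do the same, but that needs testing.

**What to do.**

1. Prepare 2–10 µM probe with 40 mM HEPES. Weigh 0.477 g for 50 mL and bring it to pH 2 with HCl before completing the volume. Do not reject HEPES because it normally buffers near neutrality. Its job is to speed proton exchange, which for tryptophan becomes about forty times faster.

2. Compare 0, 5, 10, 20, 30 and 40 mM at identical pH and the greatest irradiance you will use. A step that emerges and then stops changing supports this diagnosis. If it is still deepening at 40 mM, do not treat the distortion as removed.

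3. Once the shape is stable, acquire curves at about 1% duty cycle over several irradiances. The tryptophan range of 5–90 kW/cm² at 290 nm is a starting point. Deoxygenate one sample to strengthen its triplet signal.

4. Analyse the curves globally. Start from tryptophan's model of a triplet, a 60–100 µs radical and a slower dark state, allowing the times to differ. Obtain the build-up rate b and decay rate kt from the triplet amplitude, b/(b + kt), and relaxation rate, b + kt.

5. Measure the analogue's fluorescence lifetime τ at each pH. Below saturation, the intersystem crossing rate is b/(σΦ·τ), where σΦ is the excitation rate. An overestimated lifetime makes it proportionally too low.

6. Keep the buffer throughout the pH comparison, since unbuffered tryptophan also shows smaller, unexplained distortions at intermediate and alkaline pH.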